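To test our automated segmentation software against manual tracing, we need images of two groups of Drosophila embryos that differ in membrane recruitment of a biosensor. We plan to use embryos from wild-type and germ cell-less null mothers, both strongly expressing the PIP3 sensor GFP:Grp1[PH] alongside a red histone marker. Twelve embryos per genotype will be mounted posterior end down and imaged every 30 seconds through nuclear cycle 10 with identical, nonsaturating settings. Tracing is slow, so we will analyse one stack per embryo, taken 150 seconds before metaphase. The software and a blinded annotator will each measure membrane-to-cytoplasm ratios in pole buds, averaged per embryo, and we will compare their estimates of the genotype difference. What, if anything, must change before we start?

Your comparison needs two groups with a real difference in membrane signal, and buds that both methods can outline. Germ cell-less promotes removal of the receptor Torso at the posterior pole. Since Torso can stimulate PI3 kinase, I would expect embryos from null mothers to have more PIP3 there and recruit more sensor.

One worry is that these mutants make few or no pole cells. However, the main failure is in pinching buds off, and you are measuring before that, during cycle 10. The buds may be shallower, but they should be present, and somewhat awkward shapes are a fair test of segmentation.

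Strong sensor expression also deserves thought, because a PH domain can sequester its lipid, and unbound sensor raises the cytoplasmic signal. Either could narrow the difference. Still, nothing here suggests it would vanish, and both methods will see the same images. You are testing agreement, so a somewhat perturbed biological effect remains usable, while the brightness helps with tracing.

Timing should be manageable because the histone marker lets you identify metaphase and count back five frames. One stack at a matched stage avoids mixing phases of bud growth. Mounting posterior end down puts the buds near the coverslip, and ratios taken with identical, nonsaturating settings should remove much of the variation in overall brightness.

Averaging per embryo gives you the right independent unit. Twelve per genotype would be thin for a subtle biological effect, but the software and annotator are paired on each embryo, so much of the biological variation cancels when you compare them.

I would start as planned, with nothing changed. When you analyse the results, look at the software-minus-annotator difference for each embryo within each genotype, since matching group differences could conceal a shared offset. I am fairly confident you will get a usable contrast and a fair test, though less sure how large the contrast will be.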